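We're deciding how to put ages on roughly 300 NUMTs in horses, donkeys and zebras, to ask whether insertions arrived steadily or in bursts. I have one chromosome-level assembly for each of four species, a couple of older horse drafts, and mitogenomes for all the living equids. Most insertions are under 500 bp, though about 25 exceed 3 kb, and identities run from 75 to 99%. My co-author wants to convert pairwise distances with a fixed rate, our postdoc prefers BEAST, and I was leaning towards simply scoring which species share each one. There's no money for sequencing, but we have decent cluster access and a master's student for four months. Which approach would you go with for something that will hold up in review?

I'd make your presence/absence scoring the backbone, with phylogenetic dating as support. It works for short insertions and needs no clock for the NUMTs themselves. Its limit is resolution: living equids diverged only about 4 to 4.5 million years ago, so many insertions will be shared by all four.

- In month one, merge fragmented hits and collapse duplicates with shared flanks into single events. Add public rhino and tapir assemblies and mitogenomes as outgroups.
- In month two, align each locus with 1 to 2 kb of flank across species. Score absence only for an intact empty site, treat gaps as missing, and use the horse drafts only as checks. Flag conflicting patterns, since equids have a history of gene flow. Also compare each copy's identity to the same mitogenome, drafts included. Most should agree, but one several points higher may have been overwritten by mitochondrial reads during assembly or polishing, and would date far too young. Rebuild such copies, and young-looking ones found in only one assembly, from public long reads anchored in the flanks, or mark their ages as unverified.
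- In month three, place insertions on a mitogenome tree with EPA-ng. Reserve BEAST for the 25 long ones, allowing separate nuclear and mitochondrial rates.
- In month four, compare counts per branch with a constant-rate Poisson model scaled by branch duration, repeating across plausible divergence dates.

I'd keep fixed-rate distances as a supplementary comparison. They mix fast mitochondrial and slow nuclear change, and can produce spurious peaks.

Before claiming bursts, simulate steady insertion through your pipeline, since old NUMTs are harder to detect. Reviewers should accept rate differences between branches, but brief bursts within a branch will probably be unresolvable.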